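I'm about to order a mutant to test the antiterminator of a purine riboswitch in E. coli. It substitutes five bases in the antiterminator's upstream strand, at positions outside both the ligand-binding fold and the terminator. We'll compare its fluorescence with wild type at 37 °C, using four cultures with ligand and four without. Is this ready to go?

Five changes in a compact switch made me look for a second function that could be caught up in them. Mutants of ATG2A meant only to stop it transferring lipids, for instance, can also loosen its hold on membranes.

In riboswitches, that trouble arises when you rewrite the strand shared with the terminator. Flipping even four pairs by the loop can spoil termination despite full complementarity, leaving the switch on when you expected off.

But that requires editing the terminator, and your substitutions all lie outside it. Its stem, loop and U-tract remain wild type. Order the mutant and run your comparison. Low expression in both conditions would support your antiterminator.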